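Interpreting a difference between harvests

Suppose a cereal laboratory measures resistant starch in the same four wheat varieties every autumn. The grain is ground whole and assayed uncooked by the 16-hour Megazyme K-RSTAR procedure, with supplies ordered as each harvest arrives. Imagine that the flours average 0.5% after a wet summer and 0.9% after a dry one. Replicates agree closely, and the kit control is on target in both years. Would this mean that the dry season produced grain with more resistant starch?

Crediting the weather could turn a change of reagent into a finding about wheat. Kits ordered a year apart may contain different lots of pancreatic α-amylase, and changing that lot alone can double measured resistant starch in uncooked wheat wholemeal, even at the same labelled activity. A doubling is neither the usual shift nor a ceiling, but it would cover this entire difference.

The control does not settle the matter. Kit controls, and even purified high-amylose bread wheat starch, can stay essentially unchanged while wholemeal readings move. Close replicates show only that each run was repeatable.

Work through the result as follows.

1. Look up the α-amylase lot used each autumn. If it was the same, a lot difference is excluded and the flours can be compared directly.
2. If the lots differ and both remain available, thoroughly mix a sample of each kind of wholemeal in the comparison. Assay these and one kit control in triplicate with both lots, holding everything else constant.
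3. Compare the lots material by material. If a flour moves and the control stays put, the control is missing a lot effect. If both move, suspect general enzyme strength or preparation. Neither outcome permits pooling. If neither moves, the lots are comparable for that flour, within the precision of the test.
4. If the lots disagree, or the earlier one is unknown or used up, reassay retained material from both harvests together with one lot.
5. To claim an exact fold increase, measure both harvests with two lots and report only what both support. Do not rescale the earlier year by a common factor unless the flours have been shown to shift alike.

For future harvests, record the lot, reserve enough for the whole comparison and put a reference wholemeal beside the kit controls in every run. For these two, report a harvest difference only if it holds within one lot, or across lots shown to agree on these flours.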